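A hasty reader of electron micrographs might decide that certain antibody fragments break up the three-subunit HIV envelope protein, because they appear only on single subunits. More probably, neighbouring subunits cover their binding site in the closed assembly. A version that opens more readily can reveal intact complexes.

Protein purification offers a similar puzzle. Histidine-tagged proteins fused to positively charged peptides can be plentiful and soluble, yet run through the nickel column meant to catch them. The tag may be hidden, although clumping or sticking to host proteins could also be responsible. In both cases, poor binding can misrepresent what is present.

**Worked case**

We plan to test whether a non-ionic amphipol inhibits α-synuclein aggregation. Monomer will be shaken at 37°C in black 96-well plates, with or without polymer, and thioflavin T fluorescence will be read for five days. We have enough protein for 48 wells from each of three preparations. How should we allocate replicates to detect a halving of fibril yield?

Yield here is inferred from binding, and only one group contains something that might cover the binding sites. Covered material goes uncounted in every replicate alike. The dye corresponds to the antibody or nickel, and the polymer to whatever blocks their approach. Any such interference would exaggerate inhibition, and more wells would only make the wrong answer more precise.

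For α-synuclein this is a suspicion. Monomeric Aβ42 in non-ionic amphipol, however, can form abundant fibrils while fluorescence barely rises, possibly through coating. The same polymer keeps detergent-formed Aβ42 oligomers fibril-free, and the dye hardly separates the two outcomes.

No way of uncovering the sites is established, so allocate material to dye-independent measurements first. Once controls have formed fibrils, examine both groups and polymer alone by negative-stain electron microscopy, comparing several fields. Abundant fibrils in dim samples would disqualify the dye. To quantify a halving, pellet samples from each preparation and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration).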